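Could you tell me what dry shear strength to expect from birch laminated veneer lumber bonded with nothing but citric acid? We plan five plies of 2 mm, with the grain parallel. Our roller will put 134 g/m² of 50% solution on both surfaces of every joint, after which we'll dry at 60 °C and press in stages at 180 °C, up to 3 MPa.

I can't give you a number, because you'll be pressing one coating against another in a process where the substrate itself becomes the adhesive. Such joints need close contact, and extra treatment may harm them. Obstructed contact, steam and damage to the wood are all candidate explanations, none tested.

In poplar, citric acid on one face gives roughly 2.8 N/mm², while equal coats on both give severe delamination. That evidence is qualitative and birch may differ, but I suspect your panels will split, and that you'll blame the species unfairly.

Start with one coated face against bare wood at every joint, using 134 g/m² of solution. To settle the matter for birch, make replicate panels that way, alongside others with 67 g/m² on each face and with your planned 134 on each. Keep drying and pressing identical, examine the edges and test dry shear against the 1 N/mm² minimum. If only the last set fails, quantity is implicated. If both two-face sets fail while the one-face set holds, placement is.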